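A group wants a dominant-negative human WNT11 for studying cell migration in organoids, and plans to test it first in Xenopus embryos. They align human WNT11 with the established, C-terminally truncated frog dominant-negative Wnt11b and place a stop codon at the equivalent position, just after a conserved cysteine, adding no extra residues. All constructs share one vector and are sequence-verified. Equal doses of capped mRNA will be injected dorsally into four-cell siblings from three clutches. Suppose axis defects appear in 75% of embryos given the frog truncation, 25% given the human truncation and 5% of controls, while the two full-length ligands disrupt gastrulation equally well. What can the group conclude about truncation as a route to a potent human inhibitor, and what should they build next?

The human truncation gives defects in 25% of embryos against a background of 5%, so it probably has some activity, provided the clutches agree. The shared vector, verified sequences and sibling embryos make cloning errors or egg quality poor explanations for its gap from the frog version. Axis defects alone do not establish inhibition, though, because too much Wnt11 signalling also disrupts gastrulation.

The matching full-length results argue against human WNT11 simply being unable to work in frogs. They do not prove equal potency, since both doses could be above the level needed for a maximal effect. Likewise, 75% against 25% is not a threefold potency difference, because each embryo is scored on crossing a threshold. Much more RNA might close the gap, but that would not make the protein a better inhibitor.

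The other inherited setting is the length of the fragment. That endpoint works for frog Wnt11b, but alignment only matches positions, without guaranteeing that the shortened proteins fold or leave the cell equally well. Wnts depend heavily on disulphide bonds, and cutting beside a cysteine can leave an unpaired thiol or an unstable piece of structure that one sequence tolerates better than another.

Cutting much earlier could remove that troublesome piece and improve inhibition, until the receptor-binding core itself is damaged. Cutting later could stabilise it, until signalling activity returns. I would therefore expect potency to rise and fall with length, and a single endpoint cannot tell you where the peak lies.

The group can conclude only that this particular human construct is less effective at this dose. I would next build about six human truncations, with endpoints extending well to either side of the present cut and chosen to preserve predicted disulphide pairs. Compare them with the frog construct over a short dose range, then confirm that modest amounts of full-length WNT11 rescue the best candidate's phenotype. I am confident that abandoning truncation would be premature, but only moderately hopeful that the series will match the frog inhibitor.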